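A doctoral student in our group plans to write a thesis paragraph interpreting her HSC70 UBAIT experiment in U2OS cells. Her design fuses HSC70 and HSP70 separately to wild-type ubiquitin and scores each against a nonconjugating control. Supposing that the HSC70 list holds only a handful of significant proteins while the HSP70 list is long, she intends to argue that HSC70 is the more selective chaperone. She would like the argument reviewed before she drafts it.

The argument does not hold with this construct. A nearly empty list is what HSC70 fused to wild-type ubiquitin gives in U2OS cells. The same chaperone yields hundreds to over a thousand partners when ubiquitin carries arginine in place of lysine 48 (K48R). HSP70 works either way, so its long list cannot serve as a positive control for the HSC70 fusion.

A defensible paragraph would read: "The length of the HSC70 list should not be taken as a measure of selectivity. This trap contains wild-type ubiquitin, with which HSC70 recovers very few significant partners in these cells, perhaps because chains assembled on lysine 48 direct the conjugates to the proteasome. Comparing the specificities of the two chaperones requires an HSC70 trap carrying K48R."

For that comparison, she should introduce K48R into both the HSC70 trap and its ΔGG control, which lacks the last two glycines. Doing the same for HSP70 provides a common design, though she should not expect extra HSP70 hits. She should drop the selectivity claim and rebuild before collecting more samples.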